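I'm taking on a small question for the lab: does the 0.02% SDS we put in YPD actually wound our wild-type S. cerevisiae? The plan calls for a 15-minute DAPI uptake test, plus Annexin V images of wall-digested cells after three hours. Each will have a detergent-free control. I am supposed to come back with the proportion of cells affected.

Taken at face value, both readouts would mislead me. The images matter most, since digested cells show Annexin V at bud scars with no detergent at all. I'll follow Annexin V with Calcofluor white, throw out patches on chitin rings, and keep everything else. Patches on chitin spots must stay, as those are the ones SDS adds. My control should show mainly ring signal. If it stains all over, I'll suspect the digestion or cell death.

DAPI alone will make the SDS look nearly harmless. Only about a tenth of cells stain that quickly, though most have chitin spots by three hours. I'll run four tubes with 2 ng/ml DAPI, containing no addition, SDS, 20 mM EGTA, or both. With both, I expect roughly three quarters to stain. Removing calcium might prevent quick resealing, but it might also make SDS harsher, so I can't offer either figure as the exact wounding rate.

I'll report the percentage of cells with signal outside scars against the control, and show all four uptake values as supporting evidence.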